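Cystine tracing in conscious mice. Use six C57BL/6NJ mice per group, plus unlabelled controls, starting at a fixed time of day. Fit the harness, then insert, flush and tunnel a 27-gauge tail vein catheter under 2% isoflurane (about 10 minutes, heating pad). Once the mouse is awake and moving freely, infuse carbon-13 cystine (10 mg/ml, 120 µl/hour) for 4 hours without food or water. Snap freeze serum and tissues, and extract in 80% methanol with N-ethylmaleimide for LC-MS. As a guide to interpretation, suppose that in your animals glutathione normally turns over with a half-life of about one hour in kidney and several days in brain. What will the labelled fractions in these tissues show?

Had this experiment misled, one step invisible to unlabelled controls would be the anaesthesia that all the animals shared. Isoflurane does disturb metabolism, but ten minutes of warmed exposure clears quickly and is followed by four conscious hours. To erase the contrast, it would have to shift glutathione turnover by well over tenfold for much of that period. Even halving kidney turnover throughout would still give 75% replacement, so this is not a credible explanation.

Tracer delivery deserves more attention. Cystine dissolves to only about 0.1 mg/ml in neutral water, so 10 mg/ml requires an acidic or alkaline preparation, and neutralising it can cause precipitation. The vehicle must be tolerated and the solution must stay clear for four hours. Substantial loss would depress labelling everywhere, but should be evident from crystals and poor serum cystine enrichment. It would change the absolute fractions without reversing the tissue order.

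A subtler error would be to read weak brain labelling as proof that brain does not use circulating cystine. Labelling depends on both precursor enrichment and the time available for replacement. A one-hour half-life allows four half-lives, or about 94% replacement, whereas an illustrative three-day half-life allows only about 4%. Restricted entry into brain and the lag in precursor labelling would lower the latter further.

With the tracer in solution, kidney glutathione should therefore be strongly labelled, approaching roughly 90% of the enrichment of its cysteine precursor, while brain glutathione should reach only a few percent of its precursor's enrichment at most. Absolute fractions will be lower because endogenous cysteine dilutes the tracer, so they should be reported alongside serum cystine and tissue cysteine enrichment. Kidney will be near its plateau and brain far from it, as their turnover rates predict.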